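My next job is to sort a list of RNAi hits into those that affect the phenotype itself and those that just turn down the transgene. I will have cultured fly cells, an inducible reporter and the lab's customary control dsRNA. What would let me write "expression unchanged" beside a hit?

Agreement with the control won't be enough. Control dsRNAs can lower a reporter, and two equally lowered samples agree perfectly. Unless ours is validated in this assay, I should first run it beside untreated cells, buffer-only cells and an independent dsRNA, made and dosed identically and free of predicted off-targets. A drop in ours alone would implicate the reagent without explaining why. In that event I'll do what has been tried before, albeit without comparative proof: adopt the independent control and put the surviving hits through the reporter and phenotype assays again.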